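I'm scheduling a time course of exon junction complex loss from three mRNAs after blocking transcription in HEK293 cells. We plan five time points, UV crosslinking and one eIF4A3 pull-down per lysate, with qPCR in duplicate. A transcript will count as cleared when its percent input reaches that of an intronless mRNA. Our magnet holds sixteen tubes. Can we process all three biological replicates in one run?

Your tube count relies on one internal comparator marking true zero. If such a marker gives a signal of its own, everything measured above it looks too small. People testing light-activated disinfectant coatings run into this when their bare plastic blank removes bacteria itself, probably by adhesion, and subtracting it conceals real killing.

In your design, binding to the intronless RNA would raise the finish line. Targets would cross it while still carrying eIF4A3, and you would report clearance too early. The line might also drift during the treatment.

Both eIF4A3 and Casc3 crosslink to intronless mRNAs above control levels, so treat these as a weakly bound class. Certain ones look negative in other labs' hands, and yours may be fine, but test it first. It should lie near a control pull-down and be indifferent to confirmed eIF4A3 depletion.

I would book three runs of ten tubes, each holding one complete replicate. At every time point, save an input and split the remaining lysate between eIF4A3 antibody and the same amount of matched IgG. Plot both recoveries for each amplicon, and judge clearance by when a target approaches its own IgG value.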